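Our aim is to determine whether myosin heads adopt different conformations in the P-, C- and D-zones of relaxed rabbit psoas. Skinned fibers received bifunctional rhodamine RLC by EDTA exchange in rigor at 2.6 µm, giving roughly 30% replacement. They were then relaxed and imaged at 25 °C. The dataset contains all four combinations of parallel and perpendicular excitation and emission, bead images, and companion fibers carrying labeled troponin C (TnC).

We expect the most RLC label in the P-zone, because the first 0.2 µm from the M-line lay outside overlap during exchange. Access to uncrowded sites seems to matter more than cross-bridge strain. A bright center will therefore not count as evidence of a distinct conformation. Since findings differ between laboratories, we will measure this bias before relying on it.

The beads will supply the point spread function (PSF). We will fit total intensity with a blurred model containing one density, ρ, per zone and nonspecific binding initially set to 10%. We will compare this with uniform labeling, which also gives dim tips after blurring.

Conformation will be assessed from the four polarized intensities through P2 = (3⟨cos²θ⟩ − 1)/2, where θ is the probe's angle to the filament axis. Bright zones contribute disproportionately to their neighbors, so zonal values will be fitted using the convolution ratio:

observed P2 = [PSF ⊗ (ρ·P2)] / [PSF ⊗ ρ].

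We will accept differences that survive both uniform and fitted ρ, provided relaxed TnC gives flat P2 despite any extra I-band brightness.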